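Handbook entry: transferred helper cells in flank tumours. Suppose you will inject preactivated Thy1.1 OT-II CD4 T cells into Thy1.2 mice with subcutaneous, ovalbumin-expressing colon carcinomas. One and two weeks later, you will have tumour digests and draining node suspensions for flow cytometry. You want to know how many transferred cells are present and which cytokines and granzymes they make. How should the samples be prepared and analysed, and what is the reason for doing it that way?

Identify the transferred cells by Thy1.1, and treat CD4 as something to measure on them. In cyclophosphamide-treated mice with melanoma lung metastases, many transferred SMARTA cells lack CD4 after a week. Whether OT-II cells in flank tumours do likewise is unknown, and these steps will tell you.

1. Save a purity and CD4 stain of the inoculum, so that you know what went in.
2. Prepare suspensions without CD4 enrichment, because discarded cells cannot be recovered during analysis.
3. Gate all live Thy1.1-positive cells with no earlier CD4 gate. Draw the boundary using mice given no T cells, since they show the background.
4. Divide donors by CD4 in unstimulated samples from every tissue and harvest, because one site may not represent another.
5. Compare CD4 on digested and undigested splenocytes, because enzymes sometimes remove it.
6. Check that any negative donors carry TCRβ, respond to ovalbumin peptide and lack CD8, B-cell, NK, myeloid and erythroid markers. This guards against counting other cell types. Stain permeabilised cells too, in case CD4 is held inside.
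7. Read cytokines after peptide restimulation, and granzymes, in each subset. In the lung model, negative donors less often make IFN-γ together with TNF-α or IL-2 at one week, and more often express granzymes at about two. Omitting them lowers the count, inflates polyfunctionality and understates cytotoxic potential.

The reason for this gate order is certain: a CD4 gate cannot count a donor without CD4. Why such donors appear is unresolved. Cells may lose the molecule, or negative cells in the inoculum may outgrow the others, and these checks cannot tell which. Strong anti-CD3 stimulation produces some in culture, which makes antigen load a possible contributor, but no more than that.

If your negative fraction is negligible, CD4-gated values will do for that tissue and day. Otherwise, report all donors and both subsets.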